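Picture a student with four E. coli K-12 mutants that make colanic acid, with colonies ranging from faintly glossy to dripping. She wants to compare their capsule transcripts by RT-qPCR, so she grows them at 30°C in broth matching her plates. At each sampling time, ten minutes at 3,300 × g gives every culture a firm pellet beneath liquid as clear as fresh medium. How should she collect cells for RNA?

Ordinarily we keep the pellet and pour off the liquid, which loses any cells that have failed to sink. That matters when a strain anchors its colanic acid, because it can look barely mucoid, express capsule genes strongly and stay suspended. The warning is a cloudy supernatant. But remember what her tubes looked like. Every supernatant was clear at every sampling time, so her cells are in the pellets. She should decant as usual, extract the RNA and rank the mutants by their normalized transcript levels, just as she planned.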